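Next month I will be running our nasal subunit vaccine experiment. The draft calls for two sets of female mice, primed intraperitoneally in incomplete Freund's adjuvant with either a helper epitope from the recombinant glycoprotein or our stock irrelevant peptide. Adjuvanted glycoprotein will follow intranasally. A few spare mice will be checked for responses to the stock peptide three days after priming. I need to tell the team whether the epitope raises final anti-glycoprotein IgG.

What would a gap between these two sets tell me? Only that they differ. At least one unrelated peptide brings titers down about threefold in this sort of regimen, which would flatter an epitope that did nothing. I don't know whether our stock peptide behaves that way.

The spare mice won't settle it. On limited evidence, the suppressive peptide elicits no detectable T cells or antibodies at three days, yet there is strong IgG against it after the full regimen.

So I need mice primed with adjuvant alone that get every glycoprotein dose. I'll include buffer-only mice to see the adjuvant's own effect. Then I'll run ANOVA on final log titers and look at each peptide's confidence interval against adjuvant alone. If the stock peptide is lower, I report suppression. A tight match clears it for this readout and schedule, and an inconclusive interval means more mice. I'll also measure final antibodies to both peptides, without treating them as an explanation.

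I'll tell the team that the epitope raises IgG only if it beats both adjuvant alone and the stock peptide.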